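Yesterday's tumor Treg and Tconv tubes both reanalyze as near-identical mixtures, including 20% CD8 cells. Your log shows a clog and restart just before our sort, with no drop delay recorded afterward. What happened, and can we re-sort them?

Most likely the drop delay was wrong after the clog. A restart can move the breakoff point, and without recalibration the sorter identifies the right cell but deflects the wrong drop. Both tubes then receive a roughly random sample of the input, which explains the matching mixtures and the CD8 cells. We should have rechecked and logged it before your sort, and I'm sorry.

To confirm, compare the tubes with your presort file. Similar proportions and far fewer cells than the sort counter reported would fit. If the CD8 cells fall inside the saved sort gates, the gating needs fixing too.

You can re-sort them if they are still viable and unfixed, but expect very few Tregs, because most of the intended cells probably went to waste. Any leftover digest or frozen tumor suspension is a much better source. Otherwise, count the live cells today, pool the tubes if they are from the same tumor, and restain with fresh viability dye. Multiply the count by the Treg fraction and allow for losing half to see whether it's worthwhile.

Before loading, we'll clean the nozzle, reset the delay with beads and verify purity on spare PBMCs. If only a few hundred Tregs remain, sorting directly into lysis buffer could serve for TCR work or low-input RNA, with the overnight hold noted. Functional assays will probably need a new sample.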